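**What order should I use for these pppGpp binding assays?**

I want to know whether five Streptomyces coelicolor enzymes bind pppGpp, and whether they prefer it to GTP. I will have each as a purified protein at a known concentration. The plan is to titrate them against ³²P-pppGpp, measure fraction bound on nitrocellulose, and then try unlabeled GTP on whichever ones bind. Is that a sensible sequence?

**Best answer**

Yes, it is. Adding GTP from the outset matters when you are searching a lysate library for selective binders. There, wells are ranked against their plate, and a true target can narrowly fail the cutoff without competitor yet score highly with it. That is known for one target, and its cause is unsettled.

Your five enzymes are purified. You have no lysate background and no plate cutoff, and each protein will be judged by its own binding curve.

Hold the probe at a trace concentration, such as 0.2 nM, and vary the protein over a broad range, including a buffer-only control. Spot replicates, plot fraction bound against protein concentration, and fit the curves to estimate affinity.

For each binder, choose a protein concentration that gives a clear signal below saturation. Titrate unlabeled GTP and unlabeled pppGpp separately, and compare how much of each displaces the probe. Extend GTP into the millimolar range if you care about cellular conditions. Keep your order, measuring binding first and running competition only on the enzymes that bind.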